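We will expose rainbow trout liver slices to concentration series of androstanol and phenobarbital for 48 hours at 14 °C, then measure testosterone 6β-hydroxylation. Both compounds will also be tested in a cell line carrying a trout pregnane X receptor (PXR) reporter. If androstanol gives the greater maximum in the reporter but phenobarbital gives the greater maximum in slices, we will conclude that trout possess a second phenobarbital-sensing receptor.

The proposal assigns a disagreement between two preparations to just one of their many differences. Intact tissue and cultured lines can also differ in how long each chemical remains available, and unequal losses can reverse a ranking with only a single receptor involved.

Slices might deplete androstanol, making phenobarbital look unexpectedly powerful and launching a search for a receptor that need not exist. Primary zebrafish hepatocytes show this very reversal. Although they lack the constitutive androstane receptor, phenobarbital gives about twice androstanol's activity, and both act at concentrations that activate PXR. Steroid metabolism is a plausible but untested cause, and its relevance to trout needs checking.

The conclusion should be withdrawn, because a reporter can predict inducing concentrations while misranking maxima. I ask the authors to fit half-maximal concentrations separately and compare those between preparations, extending phenobarbital to about 3 mM with slice viability controls. Agreement would be consistent with PXR alone, whereas induction well below the PXR-activating range would suggest another pathway. They should also follow androstanol in the medium over the 48 hours, or replenish it, before interpreting its lower maximum.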